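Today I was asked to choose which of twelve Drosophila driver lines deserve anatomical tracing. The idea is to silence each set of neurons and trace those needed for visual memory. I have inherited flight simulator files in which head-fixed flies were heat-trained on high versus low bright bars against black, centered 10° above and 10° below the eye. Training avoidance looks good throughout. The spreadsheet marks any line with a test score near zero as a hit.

Before I trust a hit, I need to know that unsilenced flies can remember this display. The bars average 0° elevation, and on black that can leave even normal flies with little memory. Good avoidance does not reassure me, because it survives poor placement, as does discrimination. I could spend months tracing irrelevant neurons.

I will first calculate (safe time − punished time)/total time for the genetic controls with the heat off. If they also sit near zero, these files cannot identify hits.

For a rerun, I want an average elevation of +10°. Keeping the separation puts the centers at 0° and +20°, which means eye height and 0.364 times the drum radius above it. I will level every head under a scaled eyepiece, since upward pitch cancels that gain in front.

Our stocks may have another optimum, so I will pilot averages from −20° to +30° in 10° steps in separate controls and confirm the best in fresh flies. I will then nominate only lines that score reliably below controls that clearly remember.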